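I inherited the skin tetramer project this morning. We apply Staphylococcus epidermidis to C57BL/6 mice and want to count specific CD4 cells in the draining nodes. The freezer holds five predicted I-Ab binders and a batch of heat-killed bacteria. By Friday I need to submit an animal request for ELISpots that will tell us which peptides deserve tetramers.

Ordinarily I would inject bacteria and recall with peptides, but a response scattered over many epitopes could leave a good candidate at background. I'll reverse that, giving five groups one peptide each in adjuvant and a sixth adjuvant alone.

On day 12, their CD4 cells go onto irradiated naive splenocytes with peptide, killed bacteria or nothing. The bacterial wells ask whether already expanded cells see naturally processed antigen. After background subtraction, both recalls must beat the adjuvant group. Only tetramer staining will then tell me whether skin colonization primes those cells.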